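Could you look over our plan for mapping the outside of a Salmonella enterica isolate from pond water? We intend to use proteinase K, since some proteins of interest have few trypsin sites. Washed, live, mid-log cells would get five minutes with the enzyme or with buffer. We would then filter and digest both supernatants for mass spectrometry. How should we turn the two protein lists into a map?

The natural move is to subtract the buffer list. With trypsin, however, live Salmonella enterica yields secreted FlgM, and in some strains Sip proteins, that go undetected in digested controls. Should proteinase K behave likewise, which remains an open question, subtraction would map them to the surface regardless of their location.

First compare known secreted proteins between your lists. If they match, subtract those normally. If both lists lack them, confirm secretion before interpreting that. Report enzyme-only ones as showing protease-dependent recovery, and map only candidates confirmed independently, such as by intact-cell antibody staining.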